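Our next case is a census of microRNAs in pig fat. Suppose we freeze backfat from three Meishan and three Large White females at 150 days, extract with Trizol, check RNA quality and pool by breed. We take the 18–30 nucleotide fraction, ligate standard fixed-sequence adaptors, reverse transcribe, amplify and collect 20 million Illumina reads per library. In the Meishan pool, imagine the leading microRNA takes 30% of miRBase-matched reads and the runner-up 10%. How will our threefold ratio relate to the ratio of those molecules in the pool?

I start with what this method was built for: discovering small RNAs in material such as worms, flies and cultured cells. It relies on a 5′ phosphate and an accessible 3′ hydroxyl, which pig microRNAs have. Fat adds lipid, but that is manageable during extraction and unlikely to shift one microRNA threefold against another in a good preparation.

Using the method as a census assumes something more, namely that different sequences are captured equally well. These molecules lack that property. RNA ligases respond to end sequence, folding and how each microRNA pairs with the adaptor. With fixed adaptors, capture can differ tenfold or even a hundredfold, and reverse transcription and PCR usually add smaller biases.

How much would matter? A threefold capture advantage would produce 30% versus 10% from equally abundant molecules. A tenfold advantage would mean the runner-up was actually about three times as abundant as the leader. Both are well within the plausible range. Twenty million reads only measure the biased ratio precisely. The bias largely cancels when I compare the same microRNA between breeds, but it remains when I compare two different sequences.

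So I have a threefold ratio of reads, equal to the molecular ratio multiplied by an unknown relative capture efficiency. The true ratio could be larger, smaller or reversed. To find it, I would assay both microRNAs in the pool by RT-qPCR against quantified synthetic standards, or calibrate the library protocol with known amounts of both. Randomized-end adaptors would reduce the bias in a new census.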